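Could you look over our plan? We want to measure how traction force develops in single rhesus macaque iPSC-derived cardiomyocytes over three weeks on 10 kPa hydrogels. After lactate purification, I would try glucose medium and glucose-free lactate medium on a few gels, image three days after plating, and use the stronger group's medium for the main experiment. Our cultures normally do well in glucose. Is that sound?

Traction data come from the gel deformation made by an attached, beating cell. A cell that lets go or stops beating supplies no contraction value, so each later average describes only those that remain. Your three-day test cannot tell you how many will remain or how strong they will be.

That matters because single, lactate-purified human iPSC cardiomyocytes on hydrogels can be larger and stronger soon after returning to glucose, then weaken and drop out earlier than cells left in lactate. Even with human cells, results differ between labs. For macaque cells, this is a risk to check, and I would do it as follows.

1. Keep your routine cultures in glucose, and divide one purified batch between the two media. For the lactate arm, use glucose-free RPMI 1640, glutamine, B27 and 4 mM sodium DL-lactate. This recipe comes from human cells and may need adjusting.
2. Seed each group onto your gels in its assigned medium, with 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours. Change the medium every two days thereafter.
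3. Save the positions of about 100 cells per arm. Image them at your first time point, midway and, most importantly, at the end of the full three weeks. Pace at 1 Hz if your cells follow that rate.
4. At each visit, note which cells have detached and which are present but still. Stain for live and dead cells at the end.
5. Compare cell counts, geometric mean force and each cell's force relative to its first reading.
6. Divide the final number you need by the fraction retained to get your starting number.

If both arms struggle or most losses are detachments, work on adhesion first and then try mixed-fuel or fatty acid feeding. Move to lactate only if it holds force and retention better in this batch and a second one. If glucose matches or beats it, stay with glucose.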